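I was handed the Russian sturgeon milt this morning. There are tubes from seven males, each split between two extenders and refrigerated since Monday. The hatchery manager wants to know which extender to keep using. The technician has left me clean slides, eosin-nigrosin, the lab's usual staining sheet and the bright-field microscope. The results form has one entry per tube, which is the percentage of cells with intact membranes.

Eosin on sturgeon sperm makes me pause. Plain eosin can swell the heads in this species, and Diff-Quik does so even after fixation. That matters when someone wants dimensions or a judgement of head shape. If I had to measure heads and tails on the same cells, I would use Spermac.

This form asks only about membrane integrity, however. I will be recording whether dye entered each cell, so there is no size measurement for swelling to bias. Eosin-nigrosin remains suitable, and I will use it as usual.

1. I will code the slides so that I cannot tell which extender I am scoring, and keep a key linking each to its male and tube.
2. I will gently resuspend each sample, keeping stray water out because it activates the sperm.
3. I will mix unfixed semen with the stain at the ratio and for the time on our sheet. Fixing first would compromise the membranes I want to assess.
4. I will make two thin smears per tube and air-dry them promptly, keeping the timing consistent.
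5. Under oil, I will check that cells stand out against the dark background, then score about 200 per smear across several fields. White heads count as intact, while pink or partly pink heads count as damaged.
6. I will divide the intact count by the total and multiply by 100. If duplicate smears disagree badly, I will prepare another pair. Otherwise I will average them.
7. I will subtract one extender's percentage from the other's within each male, then report the mean difference and its confidence interval, treating the fish as the replicate.

Everything I need is already on the bench, so I can start with the first tube now.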